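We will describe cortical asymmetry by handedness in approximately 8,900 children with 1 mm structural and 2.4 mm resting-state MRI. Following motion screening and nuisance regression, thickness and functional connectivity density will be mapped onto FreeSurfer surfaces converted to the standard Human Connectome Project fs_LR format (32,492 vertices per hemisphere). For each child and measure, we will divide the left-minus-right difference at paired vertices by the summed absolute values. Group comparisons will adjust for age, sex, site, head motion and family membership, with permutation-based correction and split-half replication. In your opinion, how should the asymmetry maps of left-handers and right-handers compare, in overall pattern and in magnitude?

A child in the scanner lies still amid noise, fidgets and may grow drowsy. Thickness cannot change over those minutes, although movement biases its estimate, whereas connectivity does shift with arousal. To create a handedness effect, these changes would have to differ between both groups and hemispheres. Drowsiness should affect the groups similarly, the ratio cancels shared scaling, and motion is screened and modelled. Fidgeting with the preferred hand could contribute locally, but is unlikely to reshape maps averaged over minutes of rest.

Subtraction would also mislead if paired vertices represented different places. However, fs_LR was built to put the hemispheres in correspondence, so matching indices mark approximately homologous locations. Residual mismatch where folding differs, notably around the Sylvian fissure, may affect local asymmetry values. It should be largely common to both groups and cancel in their comparison.

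The two groups should therefore show very similar maps, with the same direction of asymmetry across most of the cortex and comparable overall magnitude. Left-handers should not mirror right-handers, since most share the usual organisation, including left-hemisphere language dominance. Thickness indices will probably be a few hundredths at most, with little or no handedness difference surviving correction. Connectivity density is likelier to differ, particularly in the sensorimotor hand area, where left-handers should show weaker leftward or more rightward asymmetry. With roughly 900 left-handers, local effects of roughly 0.2 to 0.3 standard deviations could be detected, while individual distributions would still overlap extensively.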